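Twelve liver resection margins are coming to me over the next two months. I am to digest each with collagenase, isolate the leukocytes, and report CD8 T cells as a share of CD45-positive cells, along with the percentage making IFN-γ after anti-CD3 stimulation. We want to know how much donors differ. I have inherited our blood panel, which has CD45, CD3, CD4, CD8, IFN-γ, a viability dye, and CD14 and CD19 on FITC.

That FITC channel needs changing. Liver CD8 T cells can carry CD14, apparently picked up from myeloid neighbours, and those that do are especially good cytokine producers. Dumping them could cost under a tenth of the cells in one donor and approaching half in another, distorting the very variation I am measuring.

I will move CD14 to its own clean channel, dump only CD19, and block Fc receptors. My gates will be lymphocytes, strict singlets, live, CD45-positive, CD19-negative, CD3-positive, then CD8-positive and CD4-negative. Scatter and CD3 will deal with monocytes. Only then will I display CD14, against a fluorescence-minus-one control, and report the total and both subsets, including unstimulated values.

Could the positives be doublets? I will check that their size, CD45 and T-cell receptor staining match the other CD8 cells.

Labs disagree about how common this subset is, so I need our own figure. I will stain a fresh aliquot from every donor, since culture with myeloid cells can inflate it. That fraction tells me how many cells the old panel would lose.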